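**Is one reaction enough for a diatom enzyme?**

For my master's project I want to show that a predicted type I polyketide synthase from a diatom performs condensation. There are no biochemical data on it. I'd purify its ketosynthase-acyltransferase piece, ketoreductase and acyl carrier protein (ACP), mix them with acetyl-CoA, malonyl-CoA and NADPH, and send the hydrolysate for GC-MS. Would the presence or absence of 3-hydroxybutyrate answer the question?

**Best answer:** Absence wouldn't, so add a second reaction using *E. coli* ACP. With the duck synthase ApPKS in pieces, the enzyme's own carrier accepts substrate but delivers no detectable product, while the *E. coli* carrier does deliver. Your diatom may or may not follow the duck, and the extra tube guards against discarding a good enzyme.

Equalize the carriers by their holo content, meaning protein with the phosphopantetheine arm attached. Run each with a no-ketosynthase control and with the inhibitor cerulenin. Also get mass spectra showing malonyl on the carrier and acetyl on the ketosynthase. If one is absent, I'd begin by adding active acyltransferase, or by charging armless ACP with acyl-CoA and the transferase Sfp.

If nothing appears with either carrier, make sure the ketoreductase reduces both acetoacetyl-ACPs, then question the ketosynthase piece and try full-length protein. If just the bacterial carrier works, rule out host enzymes by showing that a catalytic cysteine-to-alanine ketosynthase mutant gives nothing. And if the diatom carrier gives product, build your thesis on that one.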